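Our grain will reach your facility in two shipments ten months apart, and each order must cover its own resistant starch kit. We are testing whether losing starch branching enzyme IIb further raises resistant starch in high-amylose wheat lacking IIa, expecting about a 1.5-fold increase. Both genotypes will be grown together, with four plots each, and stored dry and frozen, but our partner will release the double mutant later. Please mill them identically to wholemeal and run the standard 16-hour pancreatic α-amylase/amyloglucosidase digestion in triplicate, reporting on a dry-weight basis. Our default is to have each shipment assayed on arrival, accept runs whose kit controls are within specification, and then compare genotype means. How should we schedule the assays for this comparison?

I have two genotypes grown together, with four plots each, so field conditions are shared and there is real replication. Identical milling should limit particle size differences, and dry-weight reporting handles moisture. The triplicates will be averaged within each plot.

If I assay on arrival, though, every IIa-only sample gets one kit and every double mutant gets another, ten months later. Genotype then coincides exactly with the enzyme preparation, possibly the lot, and the state of the mill and shaking bath. Neither plots nor triplicates can reveal a shift that affects a whole run.

Would passing kit controls rule that out? They would exclude a gross failure, and a few percent of error in glucose measurement could not mimic a 1.5-fold increase. But resistant starch is whatever survives 16 hours of digestion, so the effect of a change in amylase activity depends on the material. A control whose digestion has nearly levelled off could stay within specification while high-amylose wholemeal, if still being digested at 16 hours, moves considerably more. I don't know how large that shift would be, and the control doesn't put a limit on it. A true 1.5-fold effect might well remain visible, but its size would be uncertain, and a smaller one could be hidden or exaggerated.

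I could carry a wheat reference across both dates, but that means storing grain anyway and adds a correction with its own error. What about holding the first shipment? Starch changes very slowly in dry, frozen, intact grain. The genotypes also share a harvest, and the double mutant spends those months frozen too, so waiting actually equalises storage time. It doesn't delay the comparison, which needs the second shipment regardless.

Eight plots in triplicate make 24 digestions plus controls and blanks, comfortably within one standard kit. Each order can still pay for a kit without dictating which one I use on its grain.

I'll keep the first shipment sealed, unmilled and frozen until the second arrives. Then I'll mill all eight samples in one session and assay them with the fresh kit, with both genotypes interleaved in every run.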